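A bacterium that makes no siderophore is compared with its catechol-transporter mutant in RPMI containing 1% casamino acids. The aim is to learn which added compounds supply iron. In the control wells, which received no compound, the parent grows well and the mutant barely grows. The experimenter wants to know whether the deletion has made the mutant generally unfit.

The telling detail is that even the controls contain casamino acids.

**1. Why does that matter?**
This hydrolysate can contain catechol-like iron carriers, which would feed only the strain that retains its transporter.

**2. How can you distinguish this from poor fitness?**
Grow both washed strains with and without casamino acids, each with and without about 20 µM FeCl₃.

**3. Which outcome implicates a carrier?**
The supplement favors the parent, and iron closes the gap. Confirm by complementing the transporter. A gap that survives added iron suggests another defect.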